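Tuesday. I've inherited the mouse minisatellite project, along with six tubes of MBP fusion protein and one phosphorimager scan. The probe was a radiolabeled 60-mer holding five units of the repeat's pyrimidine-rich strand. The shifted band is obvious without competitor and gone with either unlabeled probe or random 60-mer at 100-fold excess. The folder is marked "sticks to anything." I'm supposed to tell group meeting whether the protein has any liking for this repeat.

Would the scan look different if the protein were selective? Perhaps not. Assuming limiting protein and saturating probe, I expect a remaining fraction near 1/(1 + x/r). Here x is the excess, 100, and r is the competitor's dissociation constant (Kd) relative to the probe's. A tenfold preference leaves just 9%, which could pass for an empty lane. And nobody tried the purine-rich strand. If that is the real target, even a perfect titration with these oligos would miss it.

My priority is therefore a direct comparison of the pyrimidine-rich strand, the purine-rich strand and the annealed duplex, alongside scrambles that preserve length and composition. I'll also vary the number of units within a constant 60 nucleotides and look for a plateau. I wouldn't trust a negative from one unit.

I'll order everything biotinylated for surface plasmon resonance and load each surface equally and lightly, at about 60 response units. After a blank, I'll inject protein in doublings from 50 to 800 nM, giving it three minutes to associate and ten to dissociate. If a Kd falls outside that window, I'll shift the series.

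Equilibrium responses go into R = Rmax × P/(Kd + P), with P the protein concentration and Rmax the response at saturation. I can use koff/kon instead if simple kinetics describe the traces. Multiple sites make these apparent constants, and their ratios will be my measure of preference. Anything too weak to fit gets only a lower bound on Kd.

MBP alone must show no binding. I'll ask whether we have a binding-site mutant, which should bind less. Should the chip contradict the scan, I'll run a new gel using the tightest binder, subsaturating protein and a range of competitor doses, remembering that buffer and tethering may matter too.

The folder could still be right, as I have no good evidence on how often this happens. At the meeting I'll say that it binds DNA, that excess unrelated DNA also binds, and that preference is still open. Even the full comparison won't show where it sits in mouse cells.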